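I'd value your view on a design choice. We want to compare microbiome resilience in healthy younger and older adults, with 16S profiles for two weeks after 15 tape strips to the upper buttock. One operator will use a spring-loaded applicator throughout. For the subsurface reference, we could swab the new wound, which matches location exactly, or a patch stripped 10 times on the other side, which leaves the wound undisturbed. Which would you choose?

Your options differ in how much material is discarded before the reference is read. Wherever the thing of interest is concentrated near a surface, it is possible to dig right past it. An exactly matched location is then no help, since the measurement mostly records whatever the method itself brought in.

The bacteria here live mainly in the outer stratum corneum. A swab from beneath them would probably fail or return contaminants, inflating every later distance. Both age groups would look less resilient than they are. If tape removes their skin at different rates, you could even create an apparent age effect.

Choose the second option. On upper buttock skin, 10 strips can leave a sequenceable community where about 15 leave no detectable bacterial DNA. Reports from other labs are mixed, so pilot 0, 5, 10 and 15 strips in both age groups, and confirm by 16S qPCR that your chosen depth is consistently above air-exposed blanks.

On day 0, mark three patches of about 2 cm² on the reference buttock, for 0, 5 and 10 strips, adjusted to the pilot. Swab each once with about 50 firm strokes. On the opposite side, make one 15-strip wound per follow-up, and leave each unswabbed until its day.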